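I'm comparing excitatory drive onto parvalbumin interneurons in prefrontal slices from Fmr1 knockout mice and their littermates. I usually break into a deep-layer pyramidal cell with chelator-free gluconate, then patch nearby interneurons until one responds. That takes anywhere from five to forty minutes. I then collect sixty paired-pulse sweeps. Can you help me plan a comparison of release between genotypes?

Your variable search time could create or conceal a genotype difference. At the corresponding synapse in rat somatosensory layer 5A, dialysing the pyramidal cell seems to enhance release even without chelator. Responses almost double over 20–30 minutes, with declining failures and paired-pulse ratio. The layer 2/3 equivalent is stable, so your connection needs its own test.

Start by logging both break-ins and patching the pyramidal cell last. In each genotype, follow untreated pairs for 50 minutes, stimulating every ten seconds. Plot five-sweep averages relative to the final ten minutes, and compare early and late failures and paired-pulse ratios.

If responses drift, find which cell is responsible, because postsynaptic changes can alter those measures too. After at least 45 minutes, keep the interneuron and recruit a new pyramidal cell. In separate pairs, keep the pyramidal cell and change the interneuron. Renewed drift implicates the side you replaced.

Finally, compare genotypes at equal times from that cell's break-in, both early and at plateau. Early values probably better reflect intact synapses, but check that any difference appears in both windows.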